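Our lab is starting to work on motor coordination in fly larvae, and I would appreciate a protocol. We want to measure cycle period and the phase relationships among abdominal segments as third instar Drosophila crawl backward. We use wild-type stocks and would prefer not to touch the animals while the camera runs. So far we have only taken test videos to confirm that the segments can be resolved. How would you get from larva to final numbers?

Tie a single filament of dental floss around the thorax and let the larva wear it during the recording. Left alone, larvae almost always go forward, and their brief reversals offer too few cycles for phase analysis. Poking is momentary and requires handling on camera. The tie acts continuously and brings on bouts of 3–10 backward waves.

The knot, tension, and proportion of responders are not well described, so try steps 1–3 on a few spare animals first.

1. Pull one filament out of multistrand floss and make an open overhand loop.
2. Rinse the larva and blot it. Working under a dissecting microscope, pass the loop over the head, stopping short of the first abdominal denticle band.
3. Close the loop until it dents the body without cutting, and clip the ends. Snug it slightly if it slides or no backward bouts occur. If waves stop altogether, start over with a new larva and less tension.
4. Transfer the animal to a dish with a thin coat of 0.8% agarose, and turn the dish over to see the ventral bands.
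5. Wait 30 seconds, then record 1–2 minutes at 30 frames per second.
6. Retain straight bouts with a minimum of three waves. Look closely for left-right asymmetry, which is common in reverse.
7. Measure A1–A7 in every frame as distances between successive bands.
8. Find A7's dominant frequency, f, and take 1/f as the period.
9. Compute multitaper coherence between each segment and A7 at f, and verify that it is significant.
10. Divide each unwrapped phase, in degrees, by 360f. Regress these delays on segment number, and take the absolute slope as the intersegmental delay.

Anticipate a period a little under two seconds, roughly double the forward value, with neighbors about a tenth of a cycle apart. Abdominal phasing appears to match that of the isolated nervous system, which makes the preparation useful for coordination, but the evidence is slim and spontaneous crawling may differ in speed. Publish it as constriction-induced backward crawling, and use untied larvae for questions about the thorax or how often reversals naturally occur.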